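How can a well-run test overlook exactly what it was built to find? Drugs against Theileria, a parasite that makes white blood cells proliferate, are often judged by whether those cells stop growing. Some reduce the parasite and leave growth untouched, perhaps because enough parasites remain.

Chemists face something similar when using NMR to see where a sugar touches a protein. A contact registers only if its spectral line stays sharp, and binding can smear that line away, probably through exchange between bound and free states. The mechanisms are unrelated, but each test has a hidden second requirement.

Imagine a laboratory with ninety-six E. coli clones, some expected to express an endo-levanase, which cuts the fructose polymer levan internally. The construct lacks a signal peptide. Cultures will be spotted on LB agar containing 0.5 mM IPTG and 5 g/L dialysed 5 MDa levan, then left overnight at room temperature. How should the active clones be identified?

The customary sign of polymer breakdown, a clear halo, has fine print of its own, and so can exclude real positives. Cutting the chain is the counterpart of parasite loss or sugar contact. Clearing, like arrested growth or a visible line, takes more, probably destruction of the longer fragments. Excellent clones could be thrown away.

What those clones look like must be learned from levan itself: they can make the agar cloudier. Expressing cells can give a wide turbid halo, whereas about 20 µg of purified enzyme gives a clear centre bordered by turbidity.

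Count either as a candidate. Since this rests on one enzyme and one levan, confirm by thin-layer chromatography of melted plugs from the zones, distant agar and an empty-vector spot. Intact levan stays at the origin, while internal cutting should give a ladder of short sugars.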